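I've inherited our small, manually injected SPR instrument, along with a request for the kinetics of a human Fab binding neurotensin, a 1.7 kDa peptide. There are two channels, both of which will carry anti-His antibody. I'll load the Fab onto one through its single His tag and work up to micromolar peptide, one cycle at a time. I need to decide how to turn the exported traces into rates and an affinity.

On automated instruments, this capture gives some Fab-peptide pairs a sagging association signal at high concentrations, despite double referencing. I'll assume manual injection is no different. Whole-curve global 1:1 fitting can't reproduce a sag, so I'll view my strongest injections first and stop each fitting window before any begins.

Each rise gets y = Beq × (1 − exp(−kobs × t)), with Beq the plateau. I'll read kon from the slope of kobs versus concentration, get koff from dissociation alone, and send back both rates with KD = koff/kon.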